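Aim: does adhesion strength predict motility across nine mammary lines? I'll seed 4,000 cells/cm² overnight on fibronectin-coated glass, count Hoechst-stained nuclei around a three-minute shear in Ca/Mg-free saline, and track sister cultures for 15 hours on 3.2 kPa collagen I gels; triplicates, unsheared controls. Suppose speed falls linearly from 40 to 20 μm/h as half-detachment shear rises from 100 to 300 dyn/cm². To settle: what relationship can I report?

The two assays use different ligands. Adhesion is measured on fibronectin, bound mainly through α5β1 and αv integrins, whereas migration is on collagen I, bound mainly through α2β1 and α1β1. The lines could rank somewhat differently in a collagen-coated chamber.

That would matter if the claim were that the bonds broken by shear are the ones that limit movement on the gel. The aim, however, is prediction, and a predictor need not be measured on the same surface as the outcome. Every line gets the same pair of assays. If ligand-specific differences dominated, they would tend to scatter the points, yet the supposed result is a linear trend across a threefold range of adhesion. A link is also reasonable, since both attachments share β1 integrin, talin, vinculin and actomyosin. The coating difference does not undermine the relationship.

The result to report is that, across these nine mammary lines, stronger adhesion predicts slower migration. Speed halves from 40 to 20 μm/h as half-detachment shear on fibronectin in Ca/Mg-free saline rises from 100 to 300 dyn/cm², with speed measured on 3.2 kPa collagen I gels. This is a fall of 10 μm/h per 100 dyn/cm², or speed ≈ 50 − 0.1 × half-detachment shear in those units, within the measured range.

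Plot one mean per line with triplicate error bars on both axes, and give the slope, its confidence interval and the correlation coefficient using n = 9.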